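When does a careful measurement describe more than you meant it to?

Fat cells are commonly isolated in albumin, some of which survives repeated washing. A protein assay counts it along with the cells' own scanty protein, so each gel lane receives less cellular material than its label claims.

Calipers closed on a small tumor in a mouse's cheek also grip the surrounding muscle. They can report a sizeable volume where there is almost no tumor, however often the reading is repeated.

Both totals are credited to one ingredient, and the scarcer that ingredient is, the worse the exaggeration.

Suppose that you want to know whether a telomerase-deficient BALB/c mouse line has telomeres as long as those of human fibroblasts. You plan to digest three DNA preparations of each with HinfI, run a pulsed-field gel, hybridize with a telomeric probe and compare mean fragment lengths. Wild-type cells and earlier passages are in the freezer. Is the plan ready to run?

A whole fragment is being sized to learn about one stretch of it. Whatever else lies between the cut and the chromosome tip will be added to the answer.

| Total | Wanted | Also counted |
|---|---|---|
| Lysate protein | Cell protein | Albumin |
| Caliper volume | Tumor | Muscle |
| Fragment length | Telomeric repeats | Adjacent subtelomeric DNA |

In C57BL/6 mice, HinfI leaves roughly 10 kb of subtelomere attached, against a few kilobases in humans. Equal fragments can therefore hide much shorter mouse repeats. Suspect the same in BALB/c, but measure its own offset, which no washing will remove.

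Add the wild-type cells and earlier passages to the gel, loading equal amounts quantified by fluorometry after digestion. Plot mean fragment length against total telomeric signal for the mouse lanes. If the plot is straight, extend it to zero signal, where the remaining length estimates the subtelomere. Subtract that from the mouse means, and compare them with human values corrected by their own offset.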